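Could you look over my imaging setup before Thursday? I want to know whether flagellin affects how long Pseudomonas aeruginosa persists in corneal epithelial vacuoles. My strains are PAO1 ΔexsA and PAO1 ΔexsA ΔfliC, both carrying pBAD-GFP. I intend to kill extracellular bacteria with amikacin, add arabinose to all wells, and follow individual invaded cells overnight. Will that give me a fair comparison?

Yes, go ahead with the same inducible label in both strains.

That label causes trouble when a strain has a working type III secretion system (T3SS). Arabinose induction can then reduce secretion and cytoplasmic spread, making the strain resemble a secretion-null mutant. Both of yours lack ExsA, the activator of the system, so neither has any type III secretion to lose. A T3SS-promoter reporter, which would suit a secreting strain, would stay dark in yours.

On Thursday, infect at a multiplicity of 10. After 3 hours, switch to medium containing 200 µg/mL amikacin and propidium iodide. Between 3.5 and 3.75 hours, dilute 10% L-arabinose tenfold into every well to reach 1%. Inducing after the antibiotic keeps dead bacteria on the cell surface from glowing.

Collect images hourly from 4 to 20 hours, and follow each invaded cell only while it excludes propidium iodide. Since losing flagellin can alter entry, express persistence relative to the cells that each strain initially invaded.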